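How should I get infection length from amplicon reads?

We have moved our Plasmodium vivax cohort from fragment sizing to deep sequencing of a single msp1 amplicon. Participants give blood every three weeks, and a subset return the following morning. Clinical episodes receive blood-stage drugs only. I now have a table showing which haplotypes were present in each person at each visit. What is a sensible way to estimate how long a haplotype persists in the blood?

Most people would first fit hidden infection histories with a relapse term and quote the posterior mean duration. Expect that number to be too low. However deeply you sequence one amplicon, a relapse with the same haplotype looks like a continuing infection. The model tends to chop long infections into short pieces linked by relapses, which shortens the estimated time to relapse as well. The credible interval can be tight and still miss the truth.

You do still need the fit. Give it haplotype acquisition rates, a detection probability per sample, relapse and liver-clearance rates, and Weibull durations whose scale is d/Γ(1+1/k), for mean d and shape k. Let MCMC update start and end times alongside those parameters, respecting drug treatment and prophylaxis. Your next-morning samples should set the detection prior. About 0.5 is a starting point for vivax, but your assay may differ.

Then comes the decisive check. Generate artificial haplotype tables on your three-week schedule, varying d, k, detectability and relapse rate, with d extending to several times your estimate. Analyze them with your priors untouched and plot fitted against true d. You cannot exclude any true value whose fit resembles yours. If you also type falciparum, test it separately, since its generally good recovery weakens with poor detection or small k.

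Back in the real table, tally consecutive positives and rerun with relapses switched off. Mostly lone positives plus an equally short estimate point toward real brevity, though dropouts shorten runs too. Thin the visits to every six weeks to test dependence on spacing.

Unless long simulated durations come back correctly, publish a probable lower bound on mean detectable duration and say that the truth may be much longer. Flag relapse frequency as probably inflated, label recurrences probabilistically, and avoid ranking species on these fits alone. The bias is known from one model family with constant relapse rates and detectability. Extra loci may reduce it by separating siblings, but simulate that too.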